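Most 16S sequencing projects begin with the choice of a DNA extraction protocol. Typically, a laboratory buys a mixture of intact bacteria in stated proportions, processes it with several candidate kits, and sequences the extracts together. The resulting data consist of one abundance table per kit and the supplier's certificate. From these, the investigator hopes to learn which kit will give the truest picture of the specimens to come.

Every table here derives from a single cell preparation, so its peculiarities cannot be separated from errors the kits share. Such peculiarities can be large. ATCC's 20-strain whole-cell mix can return Bacillus at roughly five times its nominal 6%, depressing all other shares, with methods that handle other material well. The cause is unknown. The controls must therefore be tested first.

1. Extract whole-cell mocks from two suppliers with each kit, at least in duplicate. Preferably, one should resemble the specimens. Add blanks and split specimens from three or more donors, left unpooled to preserve biological variation.

2. Sequence a matching DNA standard. This detects errors downstream of extraction, although it cannot tell a bad kit from an odd cell preparation.

3. Calculate expected share = (cell fraction × 16S copy number) / (sum of those products over all strains). Obtain observed-to-expected ratios and Bray-Curtis dissimilarity at genus level, since exact variants can exaggerate richness.

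4. Trace absent genera. Cutibacterium amplifies poorly with standard V4 primers, and Salmonella may be assigned only to its family.

5. Compare the two mocks across kits, which is the decisive step. Agreement within about threefold for cells and 1.5-fold for DNA is attainable. A kit that alone fails both is suspect, while universal failure points to shared steps. A mock that all kits severely distort in the same way, while recovering the other, should be reported and left out of the ranking. Never adjust lysis to reproduce its certificate.

6. Rank by the interpretable mock, blank contamination and practicality. Verify that kit differences within donors are much smaller than differences between donors.

These magnitudes have limited support and may vary with lot and protocol, so check anomalies by qPCR and with another lot. Kits that agree may still share a bias, and good performance on stool does not validate low-biomass specimens.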